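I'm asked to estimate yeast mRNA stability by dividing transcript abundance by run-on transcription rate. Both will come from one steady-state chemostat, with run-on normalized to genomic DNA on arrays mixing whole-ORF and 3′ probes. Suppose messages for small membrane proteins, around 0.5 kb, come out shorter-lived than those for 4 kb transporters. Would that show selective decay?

The obvious worry is that synthesis and removal aren't in balance, but the steady-state culture takes care of that. What bothers me more is that my classes differ in build. Anything that feeds into a derived number can pose as the property I name it after. Colon staining makes healthy green monkeys seem to have guts as leaky as those of some chronically infected macaques, possibly just because they retain more bacterial material locally.

Here length gets into the denominator. Even after normalization, yeast run-on falls off with ORF length more than Pol II ChIP does. Short genes get inflated rates, hence deflated lifetimes, and I could invent a decay pathway to explain them.

I'll get coding-region ChIP from the same chemostat and convert both log2 datasets to z-scores. Within each probe design, I'll fit lowess curves against length and subtract their difference, run-on minus ChIP, from the run-on scores. Then I'll restore the run-on SD and mean, back-transform, and only then divide abundance by rate.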